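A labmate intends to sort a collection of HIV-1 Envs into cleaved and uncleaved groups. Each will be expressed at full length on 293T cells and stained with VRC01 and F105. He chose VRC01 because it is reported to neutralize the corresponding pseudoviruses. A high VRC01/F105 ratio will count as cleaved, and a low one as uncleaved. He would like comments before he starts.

Look at the VRC01 signal itself before dividing, and withhold the uncleaved label whenever it is weak. Neutralization does not guarantee staining. Both VRC01 and b12 neutralize JRCSF pseudovirus, yet they barely label transfected 293T cells on which that Env is abundant and behaves as efficiently cleaved. A quotient of two near-background readings cannot sort such an Env.

He should retain weak stainers and measure their expression with an antibody directed outside the CD4 binding site, such as 2G12 or PGT121, whose epitope they carry. Next he should express PGT151 binding and F105 binding, each on its own, relative to that marker. Plenty of PGT151 and little F105 favors cleavage.

Is this sure to work? He can rely on the warning that faint VRC01 staining does not establish poor cleavage. The replacement readouts are workable for JRCSF, but they are indirect, and how well they transfer to other isolates isn't established. He should use the ratio for bright Envs and assign the faint ones by the two separate comparisons.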